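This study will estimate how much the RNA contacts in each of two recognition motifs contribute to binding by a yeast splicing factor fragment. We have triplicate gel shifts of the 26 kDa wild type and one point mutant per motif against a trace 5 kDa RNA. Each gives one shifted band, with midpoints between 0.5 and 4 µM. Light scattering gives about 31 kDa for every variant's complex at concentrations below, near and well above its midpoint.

The analysis will use ordinary single-site fits and compare the resulting constants directly. Such a comparison can mislead when disabling a domain makes a self-associating protein form multimers, so that mutant and wild-type constants describe different assemblies. Here every complex has the mass of one protein plus one RNA throughout its binding transition. The stoichiometries match, and no further sizing is needed.

For each lane, we will subtract background and divide the shifted signal by the total of shifted and free signal. Each replicate will be fitted to fraction bound = A[P]/(Kd + [P]), where A is the plateau. Because the RNA is present in trace amounts, total protein will stand in for free protein.

We will then calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] at the incubation temperature, with RT equal to about 0.59 kcal/mol at 25 °C. Uncertainty will be propagated from the replicate values of ln Kd. Each result will be reported with its confidence interval as the binding energy lost when the targeted contacts in that motif are disrupted.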